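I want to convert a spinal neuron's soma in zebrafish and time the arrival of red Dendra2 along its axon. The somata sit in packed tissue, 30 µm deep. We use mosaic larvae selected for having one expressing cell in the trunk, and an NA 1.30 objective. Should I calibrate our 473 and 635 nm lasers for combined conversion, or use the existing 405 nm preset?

Aiming into packed tissue does raise the question of what else the beam crosses. A single activating colour works above and below its focus, so where all the neurons contain Dendra2, violet light marks several. In those animals, fast simultaneous scanning with weak blue and about 500 times more red light is worthwhile, narrowing conversion to roughly 4–8 µm without special optics.

For a neighbour to turn red, though, it must contain the protein. Yours don't, as you've selected larvae with only one expressing cell in the trunk. However crowded the cord is, the light has no second cell to convert.

Use the 405 nm preset. Draw your region within the soma, give it the usual brief exposure, and start timing the axon.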